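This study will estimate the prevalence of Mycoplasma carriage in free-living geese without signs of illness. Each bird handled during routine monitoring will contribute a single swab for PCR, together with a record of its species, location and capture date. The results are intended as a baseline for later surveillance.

The primary outcome will be the number of cloacal swabs positive by genus-specific 16S rRNA PCR divided by birds tested, for each host species. We specify the cloaca because even healthy wild geese commonly carry mycoplasmas there. Throat sampling, although customary in chickens, could miss around nine in ten detectable carriers. Swabs will be rotated against the cloacal wall, and reactions will include an internal amplification control. Since supporting evidence is sparse, we will sample both sites in a subset where permitted and compare the numbers positive at each site alone.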